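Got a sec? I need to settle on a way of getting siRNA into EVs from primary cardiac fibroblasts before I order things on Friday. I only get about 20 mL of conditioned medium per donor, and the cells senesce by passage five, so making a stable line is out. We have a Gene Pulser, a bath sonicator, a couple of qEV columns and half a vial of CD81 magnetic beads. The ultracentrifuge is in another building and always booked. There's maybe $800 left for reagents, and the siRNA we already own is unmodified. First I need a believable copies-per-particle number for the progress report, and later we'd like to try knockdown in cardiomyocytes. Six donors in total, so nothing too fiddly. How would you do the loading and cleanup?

I'd order a cholesterol-conjugated version of your siRNA, load it by simple incubation and clean up on the qEVs. It needs no optimisation of pulses, which suits scarce material, and avoids the electroporation precipitates that inflate copy numbers. Ask for cholesterol on the sense strand plus stabilising modifications, since much of it will sit on the vesicle surface. Get a quote and delivery date before Friday, and budget for 100 kDa centrifugal filters and a stem-loop RT-qPCR assay for the guide strand.

Clear each donor's serum-free or EV-depleted medium at 300 g and 2,000 g, concentrate to your column's load volume, and run the qEV. Pooling two or three harvests will help the yield. Count the particles, concentrate to about 100 µL, and incubate for an hour at 37 °C with roughly 1,000 siRNA copies per particle, which is 1.7 pmol per billion particles. Clean up on the second column, flushing thoroughly between samples. Use low-binding tubes, and pilot on spare pooled material first.

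Count again after cleanup, extract with a spike-in, and quantify against the same conjugated siRNA put through the extraction. The essential control is siRNA without EVs taken through every step, because conjugates can aggregate and elute early. Subtract that background and report EV-associated copies per particle. Your CD81 beads are best spent confirming that the signal comes down with vesicles, as releasing them intact for cell work is difficult.

If the quote or delivery time is too much, use your existing siRNA with the bath sonicator. Try two 30 second bursts with a minute on ice between them, then 30 minutes at 37 °C, Benzonase with magnesium, and the qEV. Include unsonicated, EV-free and detergent plus nuclease controls, and expect much lower loading.

For the cardiomyocytes, include a dose-matched free conjugate, because cholesterol siRNA can silence without any vesicles.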